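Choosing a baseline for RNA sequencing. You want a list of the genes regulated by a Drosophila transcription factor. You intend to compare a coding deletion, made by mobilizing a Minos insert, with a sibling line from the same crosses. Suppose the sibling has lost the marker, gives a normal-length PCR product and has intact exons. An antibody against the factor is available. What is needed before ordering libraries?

Possible fault: The baseline may itself be mutant. Complete Minos excision can leave a line without detectable protein even when its coding sequence is unchanged. Comparing two deficient lines could erase real targets from your list.

Check: Validate the antibody on animals lacking the gene. Stain sibling homozygotes together with wild type and a known null, because PCR covers only the amplified region.

Action: If signal is repeatedly low, test complementation against a deficiency and an independent null, and find another baseline. Order libraries once the comparison line shows normal protein and phenotype.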